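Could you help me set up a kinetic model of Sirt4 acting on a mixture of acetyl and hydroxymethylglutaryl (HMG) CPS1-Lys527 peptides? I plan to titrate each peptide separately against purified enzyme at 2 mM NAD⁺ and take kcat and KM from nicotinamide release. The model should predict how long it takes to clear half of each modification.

With HMG-CPS1, Sirt4 releases two to three nicotinamides per deacylated peptide detected by mass spectrometry, whereas acetyl-CPS1 gives matching readouts. Your model could therefore clear HMG too quickly, even after subtraction of a no-peptide blank.

Before fitting, quench timed aliquots from both titrations with an equal volume of 0.5% trifluoroacetic acid. Quantify substrate and product by LC-MS against standards, confirming that loss balances gain. Compare these with nicotinamide release under identical conditions, using acetyl as the control that should agree. Then build the model on the rates of product formation.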